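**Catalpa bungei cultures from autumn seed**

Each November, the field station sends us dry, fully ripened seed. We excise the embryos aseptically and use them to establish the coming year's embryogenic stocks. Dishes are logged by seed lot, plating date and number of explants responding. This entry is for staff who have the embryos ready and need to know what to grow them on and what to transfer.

1. Plate on MS with 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, pH 5.6–5.8. This choice matters most, because the familiar 2,4-D medium with little cytokinin tends to produce brown callus that later dies.
2. Incubate in darkness at 25°C, separating the cotyledons, hypocotyl and plumule as they emerge. Subculture every three weeks to replenish the medium.
3. Log callus by color at 20 days, since a total hides dying tissue. Pick the green, compact pieces, which are the source of later embryogenic growth.
4. Shift them to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, lit for 16 hours daily at about 50 µmol/m²/s. This turns roughly half yellow-green.
5. Place those on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA for 20 days. Embryogenic tissue depends on this return to MS salts.
6. Verify embryo formation for every lot, because the recipe is established for only one genotype. A few successes per hundred starting explants is normal.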